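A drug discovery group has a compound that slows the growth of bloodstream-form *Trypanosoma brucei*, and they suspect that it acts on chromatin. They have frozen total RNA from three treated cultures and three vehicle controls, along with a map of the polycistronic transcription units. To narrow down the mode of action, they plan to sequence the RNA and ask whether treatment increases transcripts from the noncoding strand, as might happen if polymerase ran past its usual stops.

The design follows from what an antisense count contains.

A polymerase that continues into an opposing unit makes antisense RNA. The library records that RNA together with any other antisense it captures there. Call the responsive portion S and the unchanging background B. If treatment multiplies S by k, the observed ratio is

R = (B + kS)/(B + S) = 1 + f(k − 1), where f = S/(B + S).

Suppose k is 6. When f is 0.5, R is 3.5, but when f is 0.01, R is only 1.05. Read depth appears nowhere in the formula, so more sequencing cannot enlarge the change.

Library preparation can alter f. In this parasite, rRNA depletion recovers about 10–100 times more baseline antisense than poly(A) selection. That probably explains why peaks caused by losing base J show up after selection and scarcely register after depletion.

Selection, though, can only report RNA that it captures. It barely detects the unit-wide rise, up to about twofold, that depleted libraries show after loss of histone H4v. An unfamiliar compound could produce either pattern, so both preparations are required.

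1. Divide each of the six samples between a stranded oligo(dT) library and a stranded, random-primed, depleted library.
2. Count the strands separately in 5 kb windows moved by 1 kb, defining antisense by unit direction. Readthrough at head-to-tail junctions will be sense.
3. Calculate treated over vehicle within each preparation, using reads per million mapped reads. Scaling by total antisense would divide out a uniform rise.
4. Plot R against unit boundaries, and score terminal peaks and whole-unit increases separately.
5. Verify that sense coverage is stable, and label every finding with its RNA fraction.

These magnitudes rest on limited evidence, so compare vehicle antisense between preparations and include J-null and H4v-null RNA if available. Attributing any increase to readthrough, as opposed to processing or stability, requires nascent RNA measurements.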